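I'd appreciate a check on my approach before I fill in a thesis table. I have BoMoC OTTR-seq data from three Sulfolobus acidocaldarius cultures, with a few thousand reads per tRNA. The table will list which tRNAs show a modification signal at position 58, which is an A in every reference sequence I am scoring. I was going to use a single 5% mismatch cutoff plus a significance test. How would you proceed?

Your single cutoff is suitable. A flat 5% causes trouble when the candidates include G and C, whose background in these libraries often exceeds that rate and can pass a significance test as well. Every site in your table is an A, where background is lower and 5% is the usual starting value.

1. Separate precursor reads from mature reads. Precursors may not yet be fully modified and could dilute the signal.
2. Confirm which nucleotide is position 58 using a structural alignment, since loop lengths differ between tRNAs.
3. In each culture, record the coverage n and the number of non-A reads k at that site. The rate is k/n. Mark poorly covered tRNAs as undetermined.
4. Estimate background t as the 75th percentile of rates over all A positions in the mature tRNAs. Using position 58 alone would treat your signal as background.
5. Calculate p = BetaCDF(t; k + 1, n − k + 1) for each candidate, and adjust the values by the Benjamini–Hochberg procedure.
6. Score a tRNA as positive when its rate exceeds 5% and adjusted p is under 0.05. Label significant sites with smaller rates as moderate-confidence, and show whether the cultures agree.
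7. Look for recurring spillover from strong neighboring signals, using tRNAs with known maps as a guide. Do not discard a call merely because position 57 is also positive, as m¹I57 and m¹A58 can occur together.
8. Plot the A rates on a log scale. The 5% value is empirical, so check that most sites with no known modification lie well below it.

In the caption, describe positives as consistent with m¹A58, because a mismatch rate does not by itself identify the chemistry. Describe negatives as having no detected signal, since weak modification can be missed.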